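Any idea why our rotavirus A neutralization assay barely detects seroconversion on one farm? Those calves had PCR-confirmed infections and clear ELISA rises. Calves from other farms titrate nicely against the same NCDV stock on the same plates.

My best bet is that this farm has a different serotype. NCDV is G6P[1], and neutralization depends on VP7 and VP4, whereas most ELISAs mainly detect antibody to the shared VP6. Calves infected with something like G10P[11] could therefore seroconvert strongly yet barely neutralize NCDV. Your other farms show that the assay itself works.

The quickest check is to genotype VP7 and VP4 from the PCR-positive feces, alongside a sample from a farm that titrates well. Sequence them if possible, since typing primers can miss or mistype variants.

- If the G type differs, rerun the paired sera against a matching strain, such as B223 for G10P[11], with NCDV alongside. A fourfold or greater rise against only the matched virus confirms it.
- If it is G6, look at the acute titers. High maternal antibody, especially from dams given an NCDV-based vaccine, can mask a rise. An IgA or IgM ELISA will show the calf's own response more clearly.
- If it is G6 and the acute titers are low, consider a divergent G6 lineage with a different P type, or an early second bleed. Rebleed three to four weeks after infection.

If no reference strain fits, isolate the farm's virus on MA104 cells with trypsin and use that. Put some feces at -80°C now, before they get discarded.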